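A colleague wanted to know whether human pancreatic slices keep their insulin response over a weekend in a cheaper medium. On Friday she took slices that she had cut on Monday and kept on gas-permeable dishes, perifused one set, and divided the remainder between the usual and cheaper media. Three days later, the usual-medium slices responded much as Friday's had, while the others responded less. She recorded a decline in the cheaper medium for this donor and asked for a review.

Her reading is sound. The starting value in such a comparison becomes suspect when it comes from slices cut, or probably delivered, only hours before. Their glucose response is temporarily subdued, which makes later measurements look too favorable. By Friday, however, her slices had spent four days in well-oxygenated culture, comfortably beyond the day or so allowed for recovery. Friday's run is a proper reference for the medium switch, and further waiting would have added nothing.

She should finish the analysis in the normal way. Each fraction's insulin is divided by its chamber's basal mean, and the area under that curve is taken over the same high-glucose interval in every run. Each medium's area can then be expressed relative to Friday's. The traces should have level baselines and evident KCl responses, and the unnormalized values will show whether the lower index reflects less stimulated release or more basal leakage.

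The entry can stand as written. Repeating the comparison within other donors will show whether it holds more generally.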